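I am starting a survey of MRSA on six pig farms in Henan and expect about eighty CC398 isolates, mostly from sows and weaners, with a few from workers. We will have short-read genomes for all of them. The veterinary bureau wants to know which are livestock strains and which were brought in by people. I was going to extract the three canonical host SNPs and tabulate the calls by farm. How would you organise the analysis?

Assign host association from a tree containing regional animal and human genomes, and read a "human" SNP call only as "outside the classic livestock clade". The SNPs mark one branch. Most Chinese livestock CC398, including pig MRSA, type as human, and most of those belong to a separate, mainly animal clade that is probably animal-adapted. Your table would risk undercounting livestock strains and blaming workers without evidence.

1. Call the SNPs as planned. A livestock call correctly identifies the classic lineage, which also occurs in Chinese pigs.

2. Look first at the calls from your sows and weaners, whose animal origin you know. The regional clade is known from genomes available by 2019, so this is the start of checking how common it is in your herds.

3. Screen every genome for the immune evasion genes scn, chp and sak, and for tet(L). A human call with both an incomplete cluster and tet(L) suggests the regional clade or a similar one. A human call with a complete cluster fits spillover from people better. Use this as support, since other farm lineages carry tet(L) and other hospital lineages can lack immune evasion genes.

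4. Gather classic livestock references and Chinese genomes from animals and people, including hospital MRSA. Be sure to include methicillin-susceptible isolates, because they make up most of the regional clade.

5. Align these with your genomes, mask recombination, build the tree, and map host and gene content onto it. This step matters most, as it separates the farm and hospital clades that share a SNP call.

6. Describe any worker's isolate in the regional clade as belonging to a mostly animal group, without inferring who colonised whom.

Give the bureau counts by farm for the classic livestock clade, the regional clade, the hospital clade and anything else, and count the first two as livestock-associated.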